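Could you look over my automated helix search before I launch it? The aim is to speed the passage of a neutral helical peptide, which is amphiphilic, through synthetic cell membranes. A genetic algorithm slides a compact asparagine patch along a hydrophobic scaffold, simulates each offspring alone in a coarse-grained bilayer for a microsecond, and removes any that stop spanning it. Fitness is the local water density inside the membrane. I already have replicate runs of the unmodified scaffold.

Change the fitness function first. As written, it will drive the patch toward intermediate depth, where water entry peaks. Crossing generally gets easier still with the patch at the midplane, where it reduces lipid tail density but stays dry. Your search would breed those designs out.

Have each run report two averages. T counts tail beads within 2.0 nm of the helix in the membrane plane and 0.5 nm of the midplane in height. W counts water beads using limits of 2.5 nm and 2.0 nm, respectively.

Select parents by the largest T(scaffold) − T(offspring). Let W(offspring) − W(scaffold) decide only between near equals. Replicate the leaders so that you do not select noise, and keep the deeper patch when they remain indistinguishable. Do not blend the counts into a weighted fitness without calibrating against your own barriers.

Reports from different labs disagree, so test whether this works in a pilot generation. Calculate crossing free energies for its leaders and its most hydrated member, and recheck the cutoffs for your membrane.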